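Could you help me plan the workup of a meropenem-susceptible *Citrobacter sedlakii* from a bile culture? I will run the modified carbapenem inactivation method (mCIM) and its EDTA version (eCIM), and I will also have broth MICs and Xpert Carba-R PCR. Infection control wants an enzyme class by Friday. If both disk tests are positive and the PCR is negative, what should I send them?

Send "class unconfirmed" and ask them to maintain precautions. With extra gene copies for the serine β-lactamase SED-1, this species can give both positives without a metallo-β-lactamase (MBL). The heavy inoculum lets weak serine activity exhaust the disk, although EDTA's effect remains unexplained. Yet true MBLs such as IMP-27 can also have low MICs and negative PCR.

Repeat the mCIM with imipenem and imipenem-relebactam disks in separate tubes, each with a 1 µL loopful in 2 mL broth, for four hours at 35°C. Include KPC, NDM and carbapenemase-negative controls. Even partial recovery with relebactam, from no zone to roughly 15 mm, supports a serine enzyme.

Is this sure to settle it? No. There is no established cutoff, performance on low-MIC MBL producers is uncertain, and recovery also occurs with KPC. Sequence if recovery is absent or unclear, or if a serine carbapenemase remains possible.

Report an MBL if sequencing finds one. Otherwise, lift precautions only when the follow-up argues against an MBL and true serine carbapenemases have been excluded.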